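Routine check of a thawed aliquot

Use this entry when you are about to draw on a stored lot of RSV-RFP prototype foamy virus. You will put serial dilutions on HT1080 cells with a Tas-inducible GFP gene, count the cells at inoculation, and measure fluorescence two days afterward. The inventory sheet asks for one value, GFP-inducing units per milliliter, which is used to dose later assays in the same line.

1. Count all green cells, because they directly represent the units requested. The low overlap of this virus, about one green cell per ten red, matters when red counts are used to predict Tas activity. This value involves no such prediction.
2. Choose a dilution giving a few percent green cells, so that multiple infections are rare.
3. Multiply the green fraction by the cell number at inoculation and the dilution factor, then divide by inoculum volume in milliliters. Enter that titer on the sheet as it stands.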